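Parts of a system often do double duty, so removing one function can take another along.

Yeast researchers strip lysines from a fluorescent protein so that it escapes disposal after stalling on ribosomes, letting them watch it clump. But the edited protein accumulates poorly, possibly through misfolding, and clumps go undetected in plain extracts.

Modellers shuffle a simulated neural network's connections to erase what it learned. This can also leave some neurons under-inhibited, probably destabilising activity. Performance collapses, and learned wiring receives too much credit for the benefits of training.

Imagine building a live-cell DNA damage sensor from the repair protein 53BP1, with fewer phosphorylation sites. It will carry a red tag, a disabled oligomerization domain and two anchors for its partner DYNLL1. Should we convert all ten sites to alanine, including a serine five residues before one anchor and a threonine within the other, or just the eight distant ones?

Like the lysines and connections, these residues may support something besides their advertised function. That something is DYNLL1 binding, on which a sensor unable to oligomerize depends. The ten-site version should barely gather at damage, and we might wrongly decide that it needs phosphates to get there.

Choose the eight. DYNLL1 grasps a strand much longer than its three-residue anchor, and even the serine substitution loosens its grip, probably by altering a contact. The threonine substitution adds to the loss. Keep each anchor, at least five residues before it and a few after it unchanged. Try the two spared sites in separate constructs, alone and together, checking binding and recruitment against the unedited sensor before adopting either.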